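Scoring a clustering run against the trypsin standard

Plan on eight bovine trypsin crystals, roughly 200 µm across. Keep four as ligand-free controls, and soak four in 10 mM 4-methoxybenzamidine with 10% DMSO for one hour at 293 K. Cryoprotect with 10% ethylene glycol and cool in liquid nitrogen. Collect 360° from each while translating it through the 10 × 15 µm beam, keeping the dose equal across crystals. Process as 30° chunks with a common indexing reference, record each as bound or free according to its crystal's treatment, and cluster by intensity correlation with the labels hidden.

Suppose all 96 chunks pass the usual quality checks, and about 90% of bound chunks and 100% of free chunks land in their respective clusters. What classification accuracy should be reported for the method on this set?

Your labels record treatment, so the score depends on soaked crystals being bound throughout. With a small beam moving along each crystal, an unfilled region could give chunks that are correctly clustered as free but marked wrong. The errors all being in that direction makes this worth sizing up.

The inhibitor has at most about 100 µm to travel. With a rough diffusion coefficient of 10⁻⁶ cm²/s in the solvent channels, that takes a couple of minutes. Filling the tens of millimolar of sites in the crystal slows the front severalfold, but an hour still leaves a good margin. At 10 mM, a benzamidine is also far above its dissociation constant. To resemble free data, a chunk would need low occupancy along most of its beam path, which includes the well-soaked outer layers. That is unlikely.

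Ligand could also wash out during cryoprotection, but a dip of seconds would deplete only a thin surface layer, with rebinding slowing the loss. Ordinary noise and small differences between crystals are likelier explanations for a few misplaced chunks, so I would count them as errors of the method.

Report about 95% accuracy: roughly 43 of 48 bound chunks plus all 48 free chunks, or 91 of 96. Give the 90% sensitivity and 100% specificity alongside it, and state that the chunks came from eight crystals.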